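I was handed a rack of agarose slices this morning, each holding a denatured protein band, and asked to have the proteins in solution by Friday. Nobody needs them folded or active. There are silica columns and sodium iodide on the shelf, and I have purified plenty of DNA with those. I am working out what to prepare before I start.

My DNA habits would probably leave the protein bound but unrecoverable. I therefore need about 1% fresh DTT in the tube before heating, since adding it only at elution falls short. I will dissolve the slices, with that DTT, in a final 5 M NaI and 1 M NaCl, just under pH 5 to help small proteins slightly. After binding and an absolute ethanol rinse, I will elute with 0.1% SDS in 20 mM Tris, pH 8. The gain is uncertain, so I will first check a known sample with and without DTT.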